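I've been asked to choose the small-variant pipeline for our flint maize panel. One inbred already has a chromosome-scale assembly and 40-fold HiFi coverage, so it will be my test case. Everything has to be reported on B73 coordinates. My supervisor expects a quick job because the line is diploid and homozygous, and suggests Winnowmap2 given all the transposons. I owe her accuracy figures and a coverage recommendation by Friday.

What does this line contain that B73 doesn't? Probably a great deal of repetitive DNA. Its reads will land on lookalike copies, even at mapping quality 60 within my confident intervals, and create clusters of false SNVs. That can hurt more than extra chromosome sets would, so homozygosity is little comfort.

I'll begin with minimap2. Winnowmap2 keeps up in humans, but I expect a worse F1 here. That expectation rests on few samples, and truth made with minimap2 may flatter it, so I'll score both.

First I need truth calls and one-to-one intervals from an asm5 alignment of the assembly. Next comes diploid HaplotypeCaller, requiring quality by depth of at least 2, or 5 for single-base indels. From precision and recall, I'll compute F1 = 2PR/(P+R).

The real test is to simulate 10-fold and 30-fold coverage from the flint assembly, then rerun using only reads drawn more than halfway from one-to-one intervals. If precision rebounds and depth stops hurting, misplaced reads are responsible. In that case I'd benchmark a flint reference, an unproven fix, before buying more coverage.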